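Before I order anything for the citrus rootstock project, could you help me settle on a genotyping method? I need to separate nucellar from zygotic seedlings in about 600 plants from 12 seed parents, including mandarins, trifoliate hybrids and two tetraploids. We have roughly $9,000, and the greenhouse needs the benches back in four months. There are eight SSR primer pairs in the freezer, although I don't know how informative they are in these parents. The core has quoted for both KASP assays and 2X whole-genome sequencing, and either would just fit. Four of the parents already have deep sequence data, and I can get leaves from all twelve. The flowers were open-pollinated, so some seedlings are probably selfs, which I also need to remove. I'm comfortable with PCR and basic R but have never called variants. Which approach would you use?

I'd use the 2X sequencing. KASP needs markers heterozygous in each mother, and you lack sequence for eight, so developing a panel would eat into your time and money. Sequence those eight to about 20X, with tetraploids nearer 40X, and pay for it by dropping seedlings to about 1.5X. Budget for two extra libraries from each of the twelve parents, run alongside the seedlings at the same depth. Ask the core to include parental variant calls and allele counts for seedlings and replicates, leaving you an analysis you can do in R.

Calculate two numbers per seedling. Excess nonmaternal alleles at the mother's homozygous sites reveal outcrosses. Reduced heterozygosity at her heterozygous sites reveals selfs, measured by how often two reads from one site disagree. Compared with her own replicates, nucellar seedlings retain essentially all of it, diploid selfs about half, and tetraploid selfs roughly five sixths or more, so borderline tetraploids may need extra sequencing.

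Share a cutoff across families only if their mothers' replicates score alike. An occasional genotype may give enough background mismatches to make its nucellar seedlings look outcrossed, though none of yours may do so.

Tag and sample everything now, and run 48 seedlings first with the replicates, including both tetraploid families. Meanwhile, try the SSRs on the parents as a cross-check. They're unlikely to suffice alone, since four heterozygous loci still miss about 6% of diploid selfs.

If the core can't deliver allele counts within about ten weeks, choose KASP. Screen published citrus SNPs on all twelve parents, aiming for ten unlinked heterozygous markers per diploid mother, and more, with dosage scoring, for the tetraploids.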